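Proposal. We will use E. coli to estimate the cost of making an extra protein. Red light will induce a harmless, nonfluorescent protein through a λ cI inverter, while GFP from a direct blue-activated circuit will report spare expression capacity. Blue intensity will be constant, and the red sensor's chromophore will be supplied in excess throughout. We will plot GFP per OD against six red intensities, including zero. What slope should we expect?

Review. I would ordinarily ask whether the chromophore might run short, but you supply it in excess.

My concern is the assumption that zero induction means zero interference. Where a switch works by inversion, raising its output lowers an intermediate repressor. The dose series is then two opposed gradients, and a reporter elsewhere in the cell may respond to either.

Your zero-red baseline has the most cI. If that depresses GFP, you will underestimate the protein's cost, and might call it free or even beneficial.

Do not promise a downward slope. A cI inverter can lower a partner circuit with no designed cI target while its own output is off, by a mechanism still unknown. With a harmless product I would provisionally expect GFP to rise with red, although a heavy enough load could reverse this. A flat line could mean cancellation.

Please add expected cI to your table of conditions, and calculate the ratio of background-corrected GFP per OD at full red to that at zero. Above one suggests repressor-associated suppression. Run the series again without the inverter, where disappearance of the rise would implicate it. That construct responds in reverse and may give about sevenfold less output, so it cannot be subtracted as a burden-matched blank. If it expresses enough protein for your purpose, use it for the cost measurement itself.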